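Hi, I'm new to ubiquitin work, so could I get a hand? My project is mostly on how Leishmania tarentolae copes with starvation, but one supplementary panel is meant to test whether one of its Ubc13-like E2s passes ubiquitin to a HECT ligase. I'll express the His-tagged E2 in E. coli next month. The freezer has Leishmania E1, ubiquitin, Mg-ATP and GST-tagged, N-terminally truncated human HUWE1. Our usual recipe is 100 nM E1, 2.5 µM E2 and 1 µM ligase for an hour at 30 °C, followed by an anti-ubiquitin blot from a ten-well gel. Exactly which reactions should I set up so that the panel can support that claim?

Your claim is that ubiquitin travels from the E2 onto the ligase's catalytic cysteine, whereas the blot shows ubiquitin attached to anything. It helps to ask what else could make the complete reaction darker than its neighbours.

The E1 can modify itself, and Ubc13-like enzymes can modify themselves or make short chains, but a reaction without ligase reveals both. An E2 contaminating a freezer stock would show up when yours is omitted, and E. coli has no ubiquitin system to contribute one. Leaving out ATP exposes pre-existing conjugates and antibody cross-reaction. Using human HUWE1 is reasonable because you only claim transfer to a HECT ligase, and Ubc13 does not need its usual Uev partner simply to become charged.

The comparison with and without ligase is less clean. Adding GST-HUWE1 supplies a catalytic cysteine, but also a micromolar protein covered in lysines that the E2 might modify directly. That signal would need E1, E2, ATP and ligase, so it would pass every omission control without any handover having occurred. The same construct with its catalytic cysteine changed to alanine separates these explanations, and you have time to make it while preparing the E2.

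None of this yet establishes that the E2 is the donor. The ligase mutant tests the receiving cysteine, but omitting the E2 removes its binding surface together with its chemistry. Could it promote a smear simply by being there? An E2 with alanine in place of its catalytic cysteine asks exactly that, and can be purified beside the wild type.

The textbook cascade predicts a blank lane, and would give you no warning of the exception. It has only been observed experimentally that truncated GST-HUWE1 can produce conjugates with an E2 variant that cannot carry ubiquitin, while producing none without it. This is sparsely documented and unexplained, but it concerns the very ligase you have.

Run four reduced reactions using your recipe: complete, no E2, Cys-to-Ala E2 and Cys-to-Ala HUWE1. Beside them and the ladder, load ten-minute ligase-free charging reactions for both E2 forms, each with and without DTT. Infer transfer only if the wild-type E2 forms a reducible adduct and the smear requires both cysteines. A smear with dead E2 would leave the claim unsupported.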